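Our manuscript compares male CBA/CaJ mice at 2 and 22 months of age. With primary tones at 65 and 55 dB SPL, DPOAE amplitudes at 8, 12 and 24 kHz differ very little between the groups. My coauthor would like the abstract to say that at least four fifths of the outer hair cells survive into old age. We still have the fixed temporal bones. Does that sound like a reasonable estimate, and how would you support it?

Your amplitudes cannot set a minimum for survival. Old mice with good hearing can emit almost normally with as few as roughly a quarter of the outer hair cells left at the nominal place. Your lower frequencies are the least reassuring, because loss can start apically.

Dissect those bones into whole mounts and label them with phalloidin and anti-myosin VI. Count outer hair cells per 100 micrometers throughout, including all three frequency places. Report 100 × old density / mean young density for each site, even if it disagrees with the emissions.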